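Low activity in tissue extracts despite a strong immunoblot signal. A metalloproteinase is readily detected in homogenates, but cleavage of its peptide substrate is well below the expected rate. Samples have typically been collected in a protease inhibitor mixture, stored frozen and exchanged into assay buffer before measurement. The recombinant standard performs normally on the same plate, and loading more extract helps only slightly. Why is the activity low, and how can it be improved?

Most likely, much of the enzyme is bound to endogenous inhibitors or is still a proenzyme, and the blot detects both. The poor gain from extra extract favours inhibition.

1. Endogenous inhibitors, such as TIMPs and alpha-2-macroglobulin, survive buffer exchange. Perfuse or rinse tissue to reduce blood contamination, and try fractionation or immunocapture, although tight TIMP complexes may persist.

2. The enzyme may be latent. Compare its band size with the mature form. For an MMP, try 1 mM APMA (a toxic mercurial) at 37 °C for one hour to overnight, depending on the enzyme.

3. The collection mixture may contain EDTA or phenanthroline. Switch to a chelator-free version, and try rescuing existing samples with 5 mM calcium and 1 to 10 µM zinc together. Failed rescue does not exclude this cause, since long exposure to phenanthroline may inactivate some enzymes irreversibly. Many do recover, so check by putting your recombinant standard through the same mixture, storage and add-back.

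4. Extract may quench a fluorescent readout. Check with cleaved product, then dilute or correct accordingly.

5. Freezing or buffer exchange may lose activity. Compare fresh extract, and store single-use aliquots at −80 °C.

Start by spiking recombinant enzyme into an extract dilution series. Low recovery with a normal product signal indicates inhibition, while full recovery points to latent, damaged or already complexed enzyme. If activity stays low, zymography can separate many MMPs from their TIMPs and resolve pro and mature forms. Low net activity may be the true biological result.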